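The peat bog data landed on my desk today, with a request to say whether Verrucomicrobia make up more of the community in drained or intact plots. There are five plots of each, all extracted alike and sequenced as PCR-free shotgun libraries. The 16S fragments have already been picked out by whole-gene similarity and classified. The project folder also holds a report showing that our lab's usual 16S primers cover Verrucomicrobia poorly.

These reads arise by fragmenting the extracted DNA, ligating adapters and sequencing the pieces. A 16S fragment enters the table roughly in proportion to its abundance in the extract.

The coverage report would deserve attention if these were amplicons. Templates then compete during PCR, and a supposedly poorly covered phylum can come out either low or high, depending on how it amplifies against the community average. I would want taxon-specific qPCR on the same DNA before claiming either direction.

But these libraries were PCR-free, and the fragments were found by similarity along the whole gene. The primers in that report never touched the samples or the read selection, so their mismatches cannot have affected my counts.

I'll go ahead normally. For each plot I'll divide Verrucomicrobia fragments by all bacterial 16S fragments, excluding organelles, and check that the counts are large enough to be useful. Then I'll compare drained with intact peat, using plots as replicates, and report the difference in gene share with a confidence interval and the usual caveats about extraction and copy number.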